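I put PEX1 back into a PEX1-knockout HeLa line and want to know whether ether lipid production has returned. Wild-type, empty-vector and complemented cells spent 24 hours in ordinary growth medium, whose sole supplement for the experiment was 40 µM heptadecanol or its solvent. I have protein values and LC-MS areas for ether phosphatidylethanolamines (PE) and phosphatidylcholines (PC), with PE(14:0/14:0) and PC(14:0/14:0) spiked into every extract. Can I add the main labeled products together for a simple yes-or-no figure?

These signals arise because cells build heptadecanol into ether lipids, giving odd-chain products that are normally scarce. The ether bond is made in peroxisomes, so losing PEX1 nearly abolishes labeling of both PE and PC.

Adding the classes together becomes misleading when the cells are also fed palmitate. It markedly lowers labeled ether PC in wild-type HeLa cells, and in cells lacking peroxisomal beta-oxidation it restores ether PE without restoring ether PC. A sum then understates fold recovery and lowers the reference. Your only supplement was the labeling alcohol, and you restored a gene. With no added fatty acid, both classes report the defect, so your sum will answer the question.

1. Select abundant products that increase with labeling time. PE(O-39:7) and PC(O-37:4) are good starting points, and the main products are generally O-37:4, O-37:5, O-39:6 and O-39:7.
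2. Leave out odd-chain diacyl lipids, since cells make those without peroxisomes.
3. Divide each product's area by the area of the standard with the same head group. Multiply by the amount of standard and divide by milligrams of protein.
4. Subtract the corresponding value from solvent-treated cells of the same line.
5. Add the corrected values within each replicate. Use arbitrary units, because the instrument responds differently to different species.
6. Plot all three lines. The empty-vector knockout should be near zero. A clear rise in the complemented cells shows that synthesis has returned, and wild type indicates how far.

As a routine check, make sure the individual species move in the same direction as the total. Describe the result as net incorporation over 24 hours. It says nothing about the cells' own fatty alcohol supply, because heptadecanol bypasses FAR1. With that wording in the legend, go ahead with your figure.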